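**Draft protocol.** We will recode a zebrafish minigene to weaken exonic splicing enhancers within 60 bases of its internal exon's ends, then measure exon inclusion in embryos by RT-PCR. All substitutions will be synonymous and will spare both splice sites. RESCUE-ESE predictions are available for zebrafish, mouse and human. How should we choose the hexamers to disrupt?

**Comments.** Nonsense-mediated decay from a new stop codon is the obvious worry, but synonymous edits create none.

However, a prediction will decide what counts as a target. Predictions can absorb oddities of their source data, even when that source is the right organism. Here the natural choice, the zebrafish list, is mostly C-rich and A-poor and favours amino acids avoided near fish exon boundaries, which themselves look mammalian. You would probably miss enhancers, and might read unchanged inclusion as showing that the exon needs none.

1. Compare each list's composition with coding sequence and verified enhancers, many of which are A-rich.
2. Across zebrafish exons, regress amino acid frequencies on boundary distance over codons 2 to 34.
3. Rank-correlate the slopes with amino acid representation in the zebrafish, human and shared sets. Choose targets from sets giving negative values, treating them as candidates.
4. Disrupt the C-rich motifs in a separate construct, since some may be real.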